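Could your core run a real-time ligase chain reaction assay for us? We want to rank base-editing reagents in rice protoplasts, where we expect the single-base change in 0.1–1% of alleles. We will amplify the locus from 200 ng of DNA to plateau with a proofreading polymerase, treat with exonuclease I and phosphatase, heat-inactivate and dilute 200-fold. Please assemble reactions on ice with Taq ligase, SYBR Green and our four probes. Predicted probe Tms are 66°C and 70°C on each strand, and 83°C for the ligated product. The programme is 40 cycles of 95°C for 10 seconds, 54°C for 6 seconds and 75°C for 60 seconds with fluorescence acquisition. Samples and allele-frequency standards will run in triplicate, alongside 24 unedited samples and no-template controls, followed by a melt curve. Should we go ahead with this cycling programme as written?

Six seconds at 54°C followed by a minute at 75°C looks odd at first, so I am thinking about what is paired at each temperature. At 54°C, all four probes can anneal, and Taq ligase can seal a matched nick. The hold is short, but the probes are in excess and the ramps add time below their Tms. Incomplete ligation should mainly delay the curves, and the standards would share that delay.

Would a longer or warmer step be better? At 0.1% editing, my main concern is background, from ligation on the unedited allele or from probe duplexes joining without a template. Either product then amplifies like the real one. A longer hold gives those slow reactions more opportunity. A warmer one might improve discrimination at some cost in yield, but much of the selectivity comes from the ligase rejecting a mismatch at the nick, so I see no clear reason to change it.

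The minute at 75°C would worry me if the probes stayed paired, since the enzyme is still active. Can I count on them staying apart? The hold is only five to nine degrees above their predicted Tms, and SYBR Green tends to stabilise duplexes. Most probes should be free at any instant, which suits reading an 83°C product, but a small fraction will keep pairing with each other or settling on the unedited allele. The ligase gets sixty seconds per cycle to catch them. Over forty cycles, that is forty minutes, against four minutes of intended ligation.

My objection to a longer cool step therefore applies here too. Even slow false joining makes perfect templates for the next cycle, so unedited samples could cross threshold earlier and become hard to distinguish from 0.1% editing. I do not know the rate, but there is little reason to accept the risk when this step only has to melt spare probes and take a reading.

Let's shorten the 75°C hold to the briefest that gives a reliable read on our instrument. Your planned standards and unedited samples, run with that hold, will show whether 0.1% clears background.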